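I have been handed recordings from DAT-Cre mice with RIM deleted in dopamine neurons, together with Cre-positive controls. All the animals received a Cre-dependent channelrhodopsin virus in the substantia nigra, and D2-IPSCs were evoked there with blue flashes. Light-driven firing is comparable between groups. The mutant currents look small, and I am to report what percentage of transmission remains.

Could anything spared by the deletion be padding these currents? With electrical stimulation, norepinephrine axons would fire too and could supply about half the mutant D2 response. I would then compare amplitudes in UK14,304 and check reversal with idazoxan.

Here, though, the stimulus was light, and the opsin is confined to dopamine neurons. Norepinephrine axons are not being driven, so the ordinary ratio will do. I will average peaks within each mouse, calculate 100 × mutant mean / control mean across mice, and bootstrap the animals for a confidence interval.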